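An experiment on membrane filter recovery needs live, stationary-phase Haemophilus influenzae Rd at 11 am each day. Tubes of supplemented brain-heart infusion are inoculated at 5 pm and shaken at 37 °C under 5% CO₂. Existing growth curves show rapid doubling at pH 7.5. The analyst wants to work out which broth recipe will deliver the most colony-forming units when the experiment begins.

A harvest count reflects both growth and survival. For starting pH p, write V(p) = N(p) × S(p), where N is total cells per ml and S is the fraction still able to form colonies at 18 hours.

Optical density roughly follows N, so growth curves cannot identify the highest V. Survival depends on the spent broth, which the cells have acidified. Extra initial base probably protects S, while growth remains good even from pH 9.0. The best p can therefore lie far above neutrality, and V(9.0) can be around four times V(7.5).

It follows that V must be measured directly over a wide range:

1. Bring autoclaved, cooled broth to pH 7.5, 8.5 and 9.0 with NaOH, and filter it.
2. Add 10 µg/ml hemin and 2 µg/ml NAD, then immediately inoculate equally.
3. Plate at 11 am and compute V = colonies × dilution factor ÷ ml plated.
4. Keep the p giving the largest V over three days.

The true optimum is unknown, so repeat this for another strain, atmosphere or harvest time. The argument fails in ornithine-supplemented broth, where some strains raise the pH.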